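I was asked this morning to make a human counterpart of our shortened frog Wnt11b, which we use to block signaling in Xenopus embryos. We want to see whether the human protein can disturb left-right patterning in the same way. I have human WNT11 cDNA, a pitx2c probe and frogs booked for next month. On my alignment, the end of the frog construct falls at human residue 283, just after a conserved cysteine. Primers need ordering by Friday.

One reverse primer won't be enough. Human WNT11 ending at 283 accumulates poorly and inhibits weakly, while ending at 271 works better despite losing the cysteine. The same shortening weakens frog Wnt11b, so I can't reason from length or conservation.

I'll build 271, 283 and a neighbor or two, each followed directly by a stop, since a foreign tail can destroy activity. Siblings will get equal mRNA doses dorsally, with full-length WNT11 and our frog inhibitor as references.

For the western, I need an epitope shared by every human construct. I'll divide each band by its loading control and compare that with full length.

I'll score pitx2c as left, right, bilateral or absent. I want good accumulation and more absent expression, because mainly bilateral expression would suggest excess activity. Gastrulation defects occur either way.

Pilot rates will set embryo numbers. Then I'll inject the winner as plasmid, check for reduced nodal1 in the left-right organizer, and try wild-type rescue. I favor 271, but it is only the better of two tested endpoints.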